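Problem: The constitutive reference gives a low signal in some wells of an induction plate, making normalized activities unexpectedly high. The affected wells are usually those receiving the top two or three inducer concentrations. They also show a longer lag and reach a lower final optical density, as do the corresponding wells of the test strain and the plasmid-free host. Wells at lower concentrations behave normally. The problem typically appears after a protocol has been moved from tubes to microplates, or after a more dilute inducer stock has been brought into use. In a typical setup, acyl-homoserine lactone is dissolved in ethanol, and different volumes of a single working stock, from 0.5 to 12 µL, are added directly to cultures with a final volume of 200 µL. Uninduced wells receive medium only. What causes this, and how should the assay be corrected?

The likeliest cause is ethanol toxicity. Adding 12 µL to a 200 µL culture gives 6% ethanol, enough to inhibit growth and expression. The reference signal falls, inflating the normalized activities. Inhibition of the plasmid-free host rules out reporter burden.

Prepare a separate stock for each concentration and add equal volumes, keeping ethanol constant and ideally at or below 0.5%, including in uninduced wells. For easier pipetting, dilute 1,000× stocks 100-fold in medium just before use, then add 20 µL to 180 µL of culture. Alternatively, evaporate the ethanol from the wells before adding cells.

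To confirm, run the original volumes with ethanol alone, which should reproduce the defect. If it does not, replace the inducer stock. Repeat the affected dose responses, since normalization cannot correct them.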